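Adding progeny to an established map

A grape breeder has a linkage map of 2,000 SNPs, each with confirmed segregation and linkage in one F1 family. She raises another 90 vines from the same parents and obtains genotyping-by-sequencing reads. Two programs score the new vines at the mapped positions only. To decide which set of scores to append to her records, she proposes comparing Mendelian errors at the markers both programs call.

Her proposal is sound. Whether such a comparison is sufficient depends on which sites the programs are allowed to report. In open SNP discovery, a program that favours heterozygotes can produce many false variants at monomorphic positions while performing well at real markers. Its whole output must then be assessed, with monomorphic sites counted separately. The breeder, however, is scoring only positions already shown to segregate in this cross, so that source of false variants is absent.

She should first remove unrelated or poorly sequenced vines. For each program, she then applies a series of genotype quality cutoffs and divides the number of calls incompatible with the known parents by the number examined at shared markers. Because quality scales differ, she compares these rates where the programs retain similar numbers of calls, and chooses the lower one.

Some wrong genotypes are still legal under Mendelian inheritance. As in any mapping project, she should therefore inspect segregation ratios and apparent double crossovers between close markers before appending the new vines.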